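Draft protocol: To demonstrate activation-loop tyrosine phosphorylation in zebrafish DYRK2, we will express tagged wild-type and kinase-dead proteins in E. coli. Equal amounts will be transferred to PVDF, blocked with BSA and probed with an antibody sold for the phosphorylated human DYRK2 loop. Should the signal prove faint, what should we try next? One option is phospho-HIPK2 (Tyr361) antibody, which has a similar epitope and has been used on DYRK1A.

Comments: Milk blocking is commonly blamed for weak phospho-blots, but you already specify BSA. More important is that a replacement would be judged only on how well it separates active from inactive enzyme. These differ at every autophosphorylation site, so the test can reward an antibody for binding more of them.

A brighter DYRK2 band could thus look like a rescue while overstating loop phosphorylation. The HIPK2 antibody detects bacterial DYRK1A even when its target, Tyr321, is changed to phenylalanine, probably through other phosphotyrosines. Similarity and prior use are therefore no assurance. Whether it does this on your protein needs checking:

1. Express the loop tyrosine-to-phenylalanine mutant alongside wild type and kinase-dead.
2. Probe all three with each candidate and a general phosphotyrosine antibody, taking kinase-dead as background and normalising to the tag.
3. If the site mutant keeps its signal, claim only tyrosine autophosphorylation from that antibody.
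4. If it loses the signal, confirm that it still autophosphorylates elsewhere before naming the residue.
5. If no candidate gives a clear answer, map the site by tandem mass spectrometry.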